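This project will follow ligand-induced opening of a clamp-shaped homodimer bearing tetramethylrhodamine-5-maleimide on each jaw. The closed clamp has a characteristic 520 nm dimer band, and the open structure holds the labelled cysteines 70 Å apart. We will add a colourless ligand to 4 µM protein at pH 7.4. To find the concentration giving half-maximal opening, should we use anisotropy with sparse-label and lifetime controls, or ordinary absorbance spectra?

Colleague's assessment: Spectral overlap from the titrant is no concern with a colourless ligand. Short-tethered probes in a closely fitting interface do give me pause, since their pairing depends on angle as well as distance. In a channel's helix bundle, opening can actually promote rhodamine stacking, probably because the dyes gain freedom to align.

For that to happen, though, they must still be able to touch. Two of these labels cannot bridge 70 Å in any orientation. Your closed form has the band, and opening can only remove it.

Use absorbance, which answers the question with one preparation. Record a spectrum after each addition has equilibrated, correct for dilution, and continue until the band stops falling. Fit the decrease at 520 nm against ligand concentration and report the midpoint.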